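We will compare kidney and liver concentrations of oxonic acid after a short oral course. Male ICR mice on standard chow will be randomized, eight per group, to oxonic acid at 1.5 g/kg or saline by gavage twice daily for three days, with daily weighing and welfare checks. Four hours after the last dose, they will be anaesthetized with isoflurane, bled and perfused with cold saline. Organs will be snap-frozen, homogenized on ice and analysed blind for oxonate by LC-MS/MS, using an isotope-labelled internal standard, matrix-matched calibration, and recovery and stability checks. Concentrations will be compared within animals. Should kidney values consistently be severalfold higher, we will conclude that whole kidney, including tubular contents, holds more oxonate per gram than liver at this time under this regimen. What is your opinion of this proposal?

We can trace an oxonate molecule from the last gavage to the instrument. If absorbed, it passes through the liver, enters the circulation and reaches the kidney, where water recovery can concentrate it in tubular fluid. Saline perfusion clears blood but won't reliably empty the tubules, so some of our kidney signal will be forming urine. That would undermine a claim about uptake into kidney cells, but the proposed conclusion explicitly includes tubular contents.

Meanwhile, the mouse has experienced three days of heavy dosing with a uricase inhibitor. Urate may rise, burden the tubules and slow excretion, so the kidney at harvest may retain more oxonate than an untreated kidney would after one small dose. However, that is part of what this regimen does, and daily weighing and welfare checks should reveal overt intolerance. Absorption may also still be continuing at four hours, but we are claiming neither steady state nor total exposure.

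Next come anaesthesia and collection. Isoflurane can reduce renal blood flow, although a few minutes is short compared with the preceding exposure. Perfusion might wash some oxonate out of the liver more readily than out of the tubules. This could shift the exact ratio, but cold saline mainly removes vascular and readily exchangeable material, and a charged molecule should leave chilled cells slowly. It is unlikely to create a consistent severalfold difference on its own.

Finally, our molecule could degrade in the homogenate, extract unevenly or ionise differently in the two tissues. Snap-freezing, working on ice and stability checks address degradation. Recovery checks, the labelled standard and matrix-matched calibration address the other two, while saline-treated mice reveal interfering peaks. Comparing organs within each animal also removes much of the variation in absorption.

I would go ahead as planned. The remaining risks seem small for a conclusion restricted to whole tissue, this time point and this regimen, and I am fairly confident that consistently severalfold higher kidney values would support it as worded.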